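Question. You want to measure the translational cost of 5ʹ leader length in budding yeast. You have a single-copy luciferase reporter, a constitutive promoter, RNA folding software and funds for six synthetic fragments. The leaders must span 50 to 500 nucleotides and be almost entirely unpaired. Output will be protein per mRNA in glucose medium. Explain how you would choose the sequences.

Model answer. The task requires increasing amounts of material selected for a single property. Such selection skews composition, and any active by-product then increases in dose along with size.

Here, avoiding base pairs can enrich short cytosine-rich motifs reported to repress yeast initiation. Longer leaders would carry more copies, even at uniform composition, so I would probably overestimate the cost of length.

I would therefore exclude those motifs and upstream start codons before optimizing, junctions included. Without a motif list, I would forbid adjacent cytosines, an untested shortcut that removes both implicated motifs. Because the cap end may affect ribosome recruitment, I would fix the first 45 nucleotides and the start context, adding length between them. I would recheck each version for pairing across the whole mRNA and tabulate motifs against length. If output fell much more than twofold, a rough benchmark from one reporter, I would redesign suspect segments at constant length before blaming scanning.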